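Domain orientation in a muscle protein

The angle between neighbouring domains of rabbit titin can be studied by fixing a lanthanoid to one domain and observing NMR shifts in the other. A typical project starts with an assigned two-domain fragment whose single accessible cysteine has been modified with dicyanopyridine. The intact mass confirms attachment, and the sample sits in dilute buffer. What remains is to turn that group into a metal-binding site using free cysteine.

Two ingredients govern this conversion: salt and a very high aminothiol concentration. The millimolar cysteine that serves in related cyanopyridine reactions is inadequate. Even overnight, it tends to convert no nitrile in the absence of salt and only one of the required two in its presence.

The fragment is therefore exchanged into 50 mM Tris-HCl with **300 mM NaCl**. With those concentrations maintained, 50 µM protein is treated with **0.5 M cysteine** and 10 mM TCEP for 30 minutes at 25 °C, the mixture having been adjusted to pH 7.5.

Each nitrile contributes 104 Da on reacting, so completion appears as a further 208 Da. A shortfall points first to insufficient salt or cysteine. Because the magnitude of the salt effect is poorly characterised, delicate proteins warrant time courses at several concentrations of both.

Low-salt NMR buffer is introduced afterwards. Quantification at 280 nm must allow 6850 M⁻¹ cm⁻¹ for the tag, and lanthanoid is limited to about 0.6 equivalents to avoid broadening and precipitation.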